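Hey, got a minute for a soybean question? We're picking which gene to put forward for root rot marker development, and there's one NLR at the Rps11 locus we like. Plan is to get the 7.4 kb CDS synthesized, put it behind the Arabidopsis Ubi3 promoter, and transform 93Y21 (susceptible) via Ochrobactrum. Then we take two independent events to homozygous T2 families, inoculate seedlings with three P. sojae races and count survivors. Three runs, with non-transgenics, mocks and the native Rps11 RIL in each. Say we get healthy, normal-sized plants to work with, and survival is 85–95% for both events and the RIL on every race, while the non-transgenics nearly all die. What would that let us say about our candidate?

Let's put the transgenics beside the non-transgenics and list what differs besides our NLR. The transgenics have been through tissue culture, carry a selectable marker and have an insertion somewhere in the genome. For culture or insertion effects to explain the result, two independent events would each need to acquire strong, heritable resistance by accident. That is very unlikely, and a standard marker has no plausible way to take survival from almost nothing to 90%. The dying 93Y21 controls also show that the inoculum works and that the background offers little protection.

Then we compare with the RIL. Our copy has a foreign constitutive promoter and lacks its native introns and regulation, so expression differences will not cancel. An overexpressed NLR can switch on defence without recognising the pathogen. But autoactivity strong enough to rescue nearly every seedling would usually bring stunting or lesions, and we have healthy, normal-sized plants in both events. Extra expression could also flatter a weak paralogue, but that would have to give RIL-level protection against all three races in both events. It remains possible, though much less likely than our having picked the functional gene. An isolate that defeats Rps11, if we have one, should also defeat the transgenics and would make a useful specificity check.

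So we could say that this coding sequence, expressed from Ubi3, is sufficient to confer resistance to these three races in 93Y21, at a level comparable to the native locus. Together with its map position, that is strong evidence that it is Rps11, and good grounds to put it forward for marker development. Showing that it is necessary in the RIL, or accounts for the entire Rps11 spectrum, would take a knockout or more isolates. We can proceed now, choosing polymorphisms that distinguish it from neighbouring NLR copies and checking co-segregation in our breeding material.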